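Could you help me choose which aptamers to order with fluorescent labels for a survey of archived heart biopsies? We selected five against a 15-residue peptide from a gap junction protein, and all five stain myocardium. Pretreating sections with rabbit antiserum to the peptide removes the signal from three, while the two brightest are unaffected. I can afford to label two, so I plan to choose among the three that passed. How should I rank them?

Most people would rank those three by brightness, but that shortlist may omit your best reagents. Fifteen residues can hold two epitopes, and the rabbit may have responded to only one. Aptamers recognising the other could stain through the block.

Before ordering, load protein A beads with that antiserum and wash. Give half 3 µM peptide for an hour, leave half without, and wash three times. Incubate each bright aptamer separately with both preparations at 1 µM for an hour, running a blocked aptamer alongside. Wash three times, elute in 0.15 M NaOH, neutralise with equimolar HCl, and quantify by real-time PCR. Divide copies with peptide by copies without. Enrichment confined to the bright aptamers supports a second epitope.

Then stain with 250 nM aptamer, pre-incubated and applied with a 50-fold molar excess of recombinant target. The signal should fade while an unrelated aptamer's signal holds. Confirm by pull-down from heart homogenate and an antibody blot.

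Return any candidate that passes to your shortlist, and then rank by signal over background. Additional tissue targets remain possible, so check knockout tissue if available.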